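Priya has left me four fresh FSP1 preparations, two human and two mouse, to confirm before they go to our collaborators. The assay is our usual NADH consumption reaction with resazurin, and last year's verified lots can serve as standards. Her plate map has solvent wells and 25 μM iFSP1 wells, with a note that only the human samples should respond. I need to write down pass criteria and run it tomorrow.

I expect the mouse samples to respond too, losing about two thirds of their activity. Human specificity describes iFSP1 in cells, while the purified enzymes have IC50s of roughly 0.33 μM (human) and 13 μM (mouse). Anything around 25–30 μM hits both hard.

I will add a dilution series for each standard under tomorrow's exact conditions, since those numbers are thinly supported. My deciding dose will be √(IC50 human × IC50 mouse), likely 2 μM. Pass criteria will come from repeats of those curves, provided the two ranges stay apart.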